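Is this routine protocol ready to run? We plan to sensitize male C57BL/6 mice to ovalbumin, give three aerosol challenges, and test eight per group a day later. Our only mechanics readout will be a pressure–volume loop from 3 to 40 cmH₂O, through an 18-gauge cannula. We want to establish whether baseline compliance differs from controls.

Your loop begins partway up the curve, at a pressure that leaves the initial contents unknown. Measurements of change from such a floating origin can make unlike specimens look alike. If allergic and control lungs hold different volumes at 3 cmH₂O, you may understate their difference and dismiss a real defect.

In female BALB/c mice given house dust mite, this loop shows about a 6% deficit and oscillometry about 3%, against about 35% for a full-range loop from degassed lungs. The common starting volume is probably responsible. Your allergen, strain and sex differ, so pilot both loops before committing.

After your usual loop, degas terminally under deep anesthesia, using about five minutes of pure oxygen and five of occlusion. Inflate slowly to 40 cmH₂O, deflate to −10, and take the deflation slope at 3–7. Size the experiment from that pilot, and don't call compliance normal on the partial loop alone.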